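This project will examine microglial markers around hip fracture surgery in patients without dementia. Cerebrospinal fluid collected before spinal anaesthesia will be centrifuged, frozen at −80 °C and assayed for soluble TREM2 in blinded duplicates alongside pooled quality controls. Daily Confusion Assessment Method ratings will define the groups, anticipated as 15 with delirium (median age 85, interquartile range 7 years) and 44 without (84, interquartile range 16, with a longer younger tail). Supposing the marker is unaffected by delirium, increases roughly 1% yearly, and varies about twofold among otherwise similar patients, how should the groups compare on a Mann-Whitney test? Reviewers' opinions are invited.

The Mann-Whitney test ranks all the measurements together and asks whether a patient from one group tends to have a higher value than a patient from the other. With 15 and 44 patients there are 660 such pairings, and without any group difference the delirium patient should be higher in about half. A second variable can disturb that balance only to the extent that it both differs between groups and moves the marker relative to its ordinary scatter.

Age is the natural candidate, because soluble TREM2 rises with it and the comparison group contains more younger patients. The medians differ by only one year, although the younger tail might make the mean difference roughly two to four years. At 1% per year, the delirium group would be about 2–4% higher. Even a patient 15 years younger than the rest would be only about 14% lower, well within the twofold variation among similar patients.

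Taking that variation as a standard deviation of roughly 0.35 on the natural log scale, the standard error of the group difference is about 10%. The age effect is around a third of this. It would put the delirium patient higher in roughly 52–53% of pairings instead of 50%, and raise the chance of a significant result from 5% to perhaps 6%. A convincing spurious difference would require an age gap of around two decades or a much steeper dependence on age, and neither applies here.

The groups should therefore show broadly overlapping distributions and, in all likelihood, no significant difference. Their medians may differ by 10% or so in either direction through sampling alone. The planned test is suitable, and the younger patients can stay in the analysis. Report each group's median and interquartile range, together with the estimated shift and its confidence interval.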